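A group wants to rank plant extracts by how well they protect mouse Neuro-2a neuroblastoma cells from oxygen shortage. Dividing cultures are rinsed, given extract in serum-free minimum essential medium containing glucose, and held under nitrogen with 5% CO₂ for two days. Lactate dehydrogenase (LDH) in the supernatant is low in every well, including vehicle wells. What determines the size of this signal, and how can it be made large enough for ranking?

LDH escapes when membranes fail, which can follow a sustained ATP shortage. Start from the balance:

Rate of ATP change = production − consumption.

Without oxygen, production depends on glycolysis. Consumption includes a large outlay on protein synthesis, which serum stimulates. Withdraw serum and consumption may fall to a level glycolysis can cover, leaving the extracts almost no injury to prevent.

It follows that the cells should never be starved, and that extracts should go into deoxygenated complete medium with 10% fetal calf serum. Serum's own LDH adds a background that a cell-free blank removes:

Percent release = 100 × (sample − blank)/(maximum − blank).

Obtain the maximum from Triton-lysed wells for each condition.

It also follows that slowing translation should protect. Use 5 µg/mL cycloheximide as a positive control, and measure protein synthesis with any active extract.

This mechanism is inferred, and the serum effect rests on one human line. Findings elsewhere are mixed, with serum withdrawal worsening hypoxic death in some non-neuronal tumour lines. First compare Neuro-2a with and without serum, in hypoxia and air, at 24, 48 and 72 hours, and select clear but partial injury.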